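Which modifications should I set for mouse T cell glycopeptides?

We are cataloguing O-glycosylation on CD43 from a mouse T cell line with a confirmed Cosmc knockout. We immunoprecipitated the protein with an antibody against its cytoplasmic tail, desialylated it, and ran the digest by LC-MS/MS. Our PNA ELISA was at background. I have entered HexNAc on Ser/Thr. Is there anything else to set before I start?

Yes, make Hex1HexNAc1 (+365.1322 Da) variable alongside HexNAc (+203.0794 Da), and let them share a peptide. Your cells lack a chaperone but retain the gene for core 1 synthase. MS can find minor core 1 that PNA misses, and your current settings would drop those glycopeptides from the catalogue.

Reports vary between labs, and this may not carry over to your mouse line. Test it by looking for precursors 162.0528 Da above the all-Tn forms that also yield m/z 366.140. Should you ever need cells without core 1, knock out C1galt1 and verify the protein.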